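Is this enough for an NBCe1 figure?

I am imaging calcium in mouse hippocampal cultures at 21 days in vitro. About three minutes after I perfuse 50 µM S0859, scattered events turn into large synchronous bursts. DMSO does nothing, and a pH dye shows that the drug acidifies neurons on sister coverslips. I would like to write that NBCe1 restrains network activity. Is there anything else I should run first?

Check first whether your neurons still respond to a GABA-A agonist. Your dose can silence those receptors within minutes while glutamatergic excitation continues, which could itself cause bursting. Acidification may simply accompany that.

The evidence is thin, so puff 30 µM isoguvacine in tetrodotoxin before, during and after S0859. Record whole-cell with fixed chloride and well-buffered pH. A current-voltage slope that falls more than in DMSO indicates receptor inhibition.

Write your sentence only if NBCe1 deletion or knockdown reproduces the bursts with GABA-A conductance preserved. Until then, report a drug effect with both explanations open.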